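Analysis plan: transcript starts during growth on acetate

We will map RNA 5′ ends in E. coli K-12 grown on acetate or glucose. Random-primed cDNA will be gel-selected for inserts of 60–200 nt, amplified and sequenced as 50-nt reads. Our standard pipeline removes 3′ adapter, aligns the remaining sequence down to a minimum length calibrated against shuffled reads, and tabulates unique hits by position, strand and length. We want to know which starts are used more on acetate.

We will run the standard pipeline unchanged and use its tables for the comparison.

Libraries of this kind lose 5′ ends when raw reads must match the genome along their entire length. Short inserts can be plentiful despite the gel, and their reads finish in adapter and are rejected. Loci that yield mostly short inserts then look weaker than they are. Our pipeline removes adapter before alignment and retains the short inserts that can be placed reliably, so those ends are already counted. Its tables also preserve any differences in length between loci.

The analysis will proceed in three steps.

1. We will process every acetate and glucose library with identical settings.
2. We will take the unique counts at each 5′ position and strand, carrying the length breakdown into the results, and normalize for library depth.
3. We will compare the carbon sources across biological replicates, correcting for multiple testing.

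The final report will list the starts with greater use on acetate, ranked by fold change.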